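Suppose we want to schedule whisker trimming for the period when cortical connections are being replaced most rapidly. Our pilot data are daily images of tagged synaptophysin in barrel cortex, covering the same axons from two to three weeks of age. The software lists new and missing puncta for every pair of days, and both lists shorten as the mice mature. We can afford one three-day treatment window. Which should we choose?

Your first instinct is probably to choose the days with the longest lists, perhaps counting only big puncta. But young puncta of either size shift, split and coalesce within minutes, and a relocated survivor enters both lists. Travel lessens with maturity, so you might simply select the age when puncta wander farthest.

Rebuild the basis for the decision. Count each fixed volume with identical settings, leaving out sessions affected by bone growth or brightness shifts. Divide count by volume to obtain D, and plot 100 × (D₂ − D₁)/D₁ field by field. Internal rearrangement leaves this measure untouched.

Then film each candidate age at two stacks a minute for up to 30 minutes, scoring movement, splitting and merging separately. How much motion inflates daily turnover is unknown, but these films show whether your puncta outrun the software's matching radius.

Choose a window of consistent net gain or loss to test effects on terminal number, or high mobility to test effects on movement. Your pilot cannot establish when replacement peaks.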